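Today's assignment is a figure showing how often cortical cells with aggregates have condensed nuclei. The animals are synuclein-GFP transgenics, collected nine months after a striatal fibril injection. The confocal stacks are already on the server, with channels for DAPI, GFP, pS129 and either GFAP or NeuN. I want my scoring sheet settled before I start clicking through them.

Each row should be a cell picked for its bright, compact or flame-shaped GFP, judged against unseeded tissue with pS129 switched off. Phosphorylation gets a column that I fill in later. The few aggregates without it often belong to pyknotic cells, so making it an entry requirement would understate death. How much is uncertain, and comparing both groups will tell me.

I also need a host column. This late, long-lived astrocytes could dominate and mask rapid neuronal loss. I will plot each animal's pyknotic fraction overall and by cell type.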